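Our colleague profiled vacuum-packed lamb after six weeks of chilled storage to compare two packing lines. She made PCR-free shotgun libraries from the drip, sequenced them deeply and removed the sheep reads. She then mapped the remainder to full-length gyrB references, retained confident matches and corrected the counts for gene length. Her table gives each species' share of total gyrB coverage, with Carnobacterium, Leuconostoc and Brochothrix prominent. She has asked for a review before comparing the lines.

Her calculation is appropriate. The combination of gyrB and these genera does bring a known problem to mind. When broad degenerate primers are used to amplify gyrB, they also amplify its paralogue parE, which becomes the main product in many meat Firmicutes. Because its share differs between species, retaining only gyrB distorts an amplicon profile, and reads from both genes should be added together.

That distortion depends on primers favouring one gene over the other, and her libraries were PCR-free shotgun preparations. Fragments of gyrB were sampled along with the rest of each genome, so their coverage already reflects roughly how many copies of that genome were in the extract. Reads from parE are present too, but they were not produced at the expense of gyrB. Leaving them out is no different from leaving out any other gene.

She should keep each species' length-corrected gyrB count divided by the sum across species. Provided coverage is adequate for the species she discusses, she can compare the packing lines using the table as it stands.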